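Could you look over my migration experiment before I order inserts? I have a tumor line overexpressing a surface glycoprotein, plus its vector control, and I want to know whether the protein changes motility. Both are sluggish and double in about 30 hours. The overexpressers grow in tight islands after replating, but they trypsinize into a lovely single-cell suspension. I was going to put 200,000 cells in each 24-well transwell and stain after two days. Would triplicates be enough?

Change the density and timing first. Those islands suggest stronger cell-cell adhesion, and 200,000 cells will roughly carpet the membrane. Your suspension can reaggregate there, leaving the overexpressers stuck on top and looking slower even if they are individually faster. Replication would only repeat that bias.

I would set up both lines at 20,000 and 200,000 cells per insert and try fixing at 4, 8 and 16 hours. Look at the upper faces before you swab. Settle on the shortest incubation that gives countable migration with both low-density lines still mostly unclustered. Expect small numbers, and respond by scoring the full membrane and running extra inserts.

Then calculate the overexpresser-to-vector ratio for every condition, comparing densities at the same hour. If it changes with density, present both results and base your claim about individual motility on the sparse one.

Your cells may be unaffected, as the evidence for such reversals is limited. To check their stickiness, shake single cells in a nonadhesive dish for 15 minutes at about 80 rpm and count clusters exceeding ten cells.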